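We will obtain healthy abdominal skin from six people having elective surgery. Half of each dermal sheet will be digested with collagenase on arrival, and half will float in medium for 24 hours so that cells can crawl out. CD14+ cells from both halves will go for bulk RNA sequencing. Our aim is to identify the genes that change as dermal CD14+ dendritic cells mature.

The primary contrast will use CD14+CD1c+ cells sorted from both halves, paired by donor. Digests also contain CD14+CD1c− macrophages, which largely stay behind during migration. With a total CD14+ gate, their genes would appear to switch off, while unchanged dendritic genes would appear to rise.

After digestion with a type IV collagenase tested for marker preservation, we will gate live, single, CD45+HLA-DR+CD3−CD19− cells and exclude autofluorescent and XCR1+ events. Fluorescence-minus-one controls for each preparation will set the CD14 and CD1c boundaries, retaining dim CD1c positives. A pilot will establish whether the scarce double positives yield enough RNA.

We will sequence the digest's CD14+CD1c− cells separately and suspect contamination if falling genes match their profile. CD80 and CD86 will confirm maturation without serving as gates.

Because the evidence is limited and laboratories disagree, we will digest spent dermis to verify macrophage retention and culture each subset for 24 hours to test CD1c stability. Our report will note that digestion can shrink the contrast and that other culture effects remain mixed with maturation.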